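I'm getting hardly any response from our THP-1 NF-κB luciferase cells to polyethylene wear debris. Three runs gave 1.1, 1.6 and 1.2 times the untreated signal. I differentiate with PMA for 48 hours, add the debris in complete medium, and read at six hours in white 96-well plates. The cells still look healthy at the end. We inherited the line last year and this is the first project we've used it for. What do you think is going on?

My best bet is that the debris isn't reaching the cells, because polyethylene floats. You also need to confirm that the inherited reporter works.

Run 100 ng/mL LPS for six hours on both differentiated and undifferentiated cells. A strong response in both points to particle contact. If only undifferentiated cells respond, PMA has probably raised the baseline, so use 10 to 25 ng/mL and rest them for 48 hours without it. If neither responds, check the substrate, test for mycoplasma and thaw an early vial.

For contact, fill the wells completely, seal and invert the plate, treating controls identically, or embed the debris in thin collagen and seed on top. Read at 6 and 24 hours. Endotoxin-free polyethylene can be a weak stimulus, so measure secreted IL-8 too.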